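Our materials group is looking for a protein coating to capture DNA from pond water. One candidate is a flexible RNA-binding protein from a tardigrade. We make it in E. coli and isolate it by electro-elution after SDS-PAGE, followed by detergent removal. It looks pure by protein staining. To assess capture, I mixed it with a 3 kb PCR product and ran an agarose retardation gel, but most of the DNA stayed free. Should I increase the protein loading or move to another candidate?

Before doing either, find out whether the protein is already loaded with E. coli RNA. Denaturing purification does not reliably remove it, and it can make a capable DNA binder look several times weaker. Loading more protein adds more RNA too, along with any host DNA, which can pass for captured product.

1. Identify what is present. Set up three tubes containing 500 ng protein. Add buffer to one, 2 units of DNase I to another, and RNase A (0.5 units) with T1 (20 units) to the last. Leave them at 37°C for 30 minutes, then compare bands on stained 1% agarose.

2. Make the decisive pair from a single batch: one aliquot given just enough RNase to eliminate the RNA, and one incubated without enzyme. Omit DNase, which would degrade your PCR product. Set aside undigested stock for any RNA-binding checks.

3. Verify the treated aliquot. Digestion sometimes precipitates the protein or leaves RNA attached, and either could make you reject a good candidate. Require soluble protein, no RNA staining, and an A260/280 of approximately 0.5–0.7 after removing the digested material. Failing that, try anion exchange, or wash column-bound protein with 4–8 M urea and refold it. Both can remove most RNA, but you will have to establish their effect on DNA binding.

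4. Test the pair in parallel, mixing 0.1–0.8 µg protein with 10–15 ng product for 30 minutes at 37°C. Adjust until free DNA is easy to see and the range brackets the shift.

5. Add lanes for product alone, product with each RNase concentration introduced, and each aliquot without product. RNase A can retard DNA by itself.

Count it as capture when free DNA disappears progressively into a band that the controls do not produce. Evidence for masking is narrow, so your protein may not improve. If it does, test it in pond water early, because environmental RNA could compete again.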